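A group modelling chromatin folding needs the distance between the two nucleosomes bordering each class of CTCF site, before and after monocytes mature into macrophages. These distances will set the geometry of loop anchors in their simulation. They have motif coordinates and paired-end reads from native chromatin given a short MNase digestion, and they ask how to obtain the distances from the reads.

Locate the bordering nucleosomes using only fragments of about 162–188 bp. This choice follows from how fragments form.

Fragment length equals protected DNA plus untrimmed ends. A nucleosome protects 147 bp, so retaining 15–41 bp of linker gives 162–188 bp. An occupied CTCF site can itself yield about 122–137 bp, with a tail extending upward. A 130–200 bp selection therefore sums two populations, and a peak caller may take the central one for a bordering nucleosome, shortening the distance. Overlap is likeliest at 138–161 bp, so discard that class and profile 122–137 bp separately.

For comparably digested samples, calculate each profile as P(x) = S(x)/mean(S), where S is the midpoint count per 10 bp bin, smoothed across three bins. Subtract the first upstream long-fragment peak position from the first downstream one.

Protection varies between laboratories, so verify on a length-versus-position plot of the most strongly bound condition that the central cluster fades below your minimum.

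The interval need not be empty, because this selection can hide fragile nucleosomes. Before modelling its occupant, obtain CTCF ChIP in both states and test whether central H3 ChIP signal drops with heavier digestion.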